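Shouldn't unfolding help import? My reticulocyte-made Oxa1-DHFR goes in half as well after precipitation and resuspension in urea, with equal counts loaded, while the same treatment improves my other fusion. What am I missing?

Unfolding helps when folding is what limits import, as it probably does for your other fusion, especially if its presequence is weak. But Oxa1's strong presequence recruits lysate factors, including the co-chaperone TOMM34, which keeps the precursor soluble and promotes import, partly through Tom70. Precipitation and urea probably strip these off, costing more than unfolding gains. Equal counts therefore needn't mean equal amounts of importable protein.

Unless you specifically need unfolded precursor, I'd simply use Oxa1-DHFR straight from the lysate. Add it last and undiluted to warm, energised mitochondria, since it aggregates within minutes if prediluted. If you need to compare the two fusions, report each under both conditions.

If you do need urea, three things can add to the loss:

- The precursor may aggregate on dilution, especially if it includes Oxa1's transmembrane segments. Add the urea stock directly to the mitochondria, diluting about fiftyfold with immediate mixing, and try having 5 to 10% blank lysate already in the tube.
- The pellet may never have dissolved fully. Don't let it dry, give it 15 to 30 minutes at room temperature in fresh 8 M urea with 10 mM DTT, then spin and count only the supernatant.
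- Oxa1 may be more sensitive to residual salt or urea than your other fusion. Drain the pellet thoroughly and keep the final urea below about 0.2 M.

To distinguish these, spin the urea stock and a mitochondria-free dilution at about 100,000 g for 20 minutes, alongside untreated translation. Counts lost from the stock indicate poor dissolution, whereas loss only after dilution indicates aggregation or tube binding. Check carryover by adding a mock urea preparation to an untreated import.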